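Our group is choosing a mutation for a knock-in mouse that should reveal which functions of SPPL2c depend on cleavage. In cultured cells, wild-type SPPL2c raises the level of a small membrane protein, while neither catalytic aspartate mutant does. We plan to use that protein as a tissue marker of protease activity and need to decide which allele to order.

This pattern arises when abundance depends on something the aspartates do. They catalyze cleavage, but they can also help bind and shield an intact partner. Replacing either may remove both functions, so the mouse could show binding defects that you would attribute to lost cleavage.

It follows that the allele must stop cleavage while preserving binding. Try substitutions in the conserved PAL motif, which spare both aspartates. Keep one with normal expression and localization that cannot cut a known substrate, and compare all alleles by co-immunoprecipitation, corrected for partner recovery.

The full effect on normalized partner levels is wild type minus vector, so the surviving fraction is R = (mutant − vector)/(wild type − vector). Estimate it with replicate uncertainty.

If the PAL allele binds and gives R near one, order it and abandon the marker. If all inactive alleles bind but give R near zero, proteolysis is favored and an aspartate allele is reasonable. If all lose binding and effect, keep looking. Precedent is limited to one overexpressed pair, so recheck binding in tissue.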